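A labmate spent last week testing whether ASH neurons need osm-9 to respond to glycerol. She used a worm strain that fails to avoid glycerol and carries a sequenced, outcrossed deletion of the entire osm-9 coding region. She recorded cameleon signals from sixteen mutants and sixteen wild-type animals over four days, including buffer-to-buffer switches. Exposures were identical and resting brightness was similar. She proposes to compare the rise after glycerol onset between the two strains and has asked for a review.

Start with what the allele removes, because that determines what the comparison can mean. Her deletion takes out the entire coding region, so no cell can make OSM-9. The two-strain comparison is sound, and she should go ahead.

A mutant with a clear behavioral defect can mislead when its lesion lies in a promoter or enhancer. The imaged neuron may then retain some gene function, and a surviving response may be wrongly called independent of the gene. That situation calls for imaging a true null alongside it. She already has the null, so an additional allele is unnecessary for this purpose.

The analysis can follow the usual steps.

1. Subtract the background from each channel and calculate YFP/CFP for every frame. Apply the same rules for excluding movement or lost focus to both strains.
2. Use the wild-type traces to choose a window covering the onset rise, and fix that window for all animals.
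3. Calculate (Rf − R0)/R0, where R0 is the mean ratio just before glycerol arrives and Rf is the mean in the chosen window.
4. Score the buffer switches identically to estimate noise and flow artifacts. Similar brightness at identical exposures means that the mutant recordings need no special settings.
5. Plot one value per animal, check that the days agree, and report the difference between genotypes with a confidence interval.

If wild type responds clearly while the mutants resemble their buffer controls, she can conclude that the ASH onset response requires osm-9. Any reliable response left in the mutant must arise without OSM-9. Because the gene is missing throughout the animal, a further claim that it acts within ASH would call for cell-specific rescue. Her present question can be answered from the recordings she has.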